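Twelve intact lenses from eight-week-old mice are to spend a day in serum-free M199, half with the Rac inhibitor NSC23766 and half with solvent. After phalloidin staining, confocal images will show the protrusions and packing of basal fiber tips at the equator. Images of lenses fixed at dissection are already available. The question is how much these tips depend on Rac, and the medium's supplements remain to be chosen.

The measured effect equals control protrusions minus treated protrusions. FGF2 itself suppresses Rac-dependent protrusions, so raising it shrinks the first term and leaves the inhibitor less to remove. This already happens at 5–25 ng/mL, far below explant differentiation doses, and tips also pack more tightly. Omitting FGF2 instead inflates that term with abnormal protrusions.

The right dose therefore makes controls match fresh lenses, which means about 1 ng/mL in both groups. Verify that match, because the evidence is thin. Drug injury would distort the second term, so begin NSC23766 at 100 µM; 200 µM makes fibers abnormal.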